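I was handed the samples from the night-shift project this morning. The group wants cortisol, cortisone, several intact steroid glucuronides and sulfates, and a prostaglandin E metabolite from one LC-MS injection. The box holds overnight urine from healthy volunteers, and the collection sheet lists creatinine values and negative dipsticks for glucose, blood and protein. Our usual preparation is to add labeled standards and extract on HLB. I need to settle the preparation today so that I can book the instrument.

This panel would make me pause if it came in plasma. There I would have to remove abundant protein, and any hormone bound to it could end up in the discarded precipitate. I would give those samples a short proteinase K treatment before adding zinc sulfate and methanol.

But I have urine that is negative for protein. Whatever traces remain are tiny beside the protein content of plasma, and I won't be making a protein pellet. A protease would have essentially nothing to release, so I'll use our usual preparation.

I'll thaw and mix the urine, add the labeled standards, spin out any sediment and apply it to conditioned HLB. Water and 5% acetonitrile will serve as washes, and acetonitrile as the eluent. The batch gets our normal blanks and quality controls, including spikes before and after extraction so that I can read recovery from raw areas. I'll also check ion suppression, since urine varies so much in concentration, and report against creatinine. I can book the instrument now.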